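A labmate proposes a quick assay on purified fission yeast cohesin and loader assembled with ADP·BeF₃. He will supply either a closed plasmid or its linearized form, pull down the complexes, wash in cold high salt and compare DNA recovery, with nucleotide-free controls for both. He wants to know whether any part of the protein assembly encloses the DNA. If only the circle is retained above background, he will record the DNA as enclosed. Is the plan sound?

Yes, the plan fits his question. These ingredients do cause trouble when retention is taken as evidence of stable loading without hydrolysis. With ADP·BeF₃, cohesin and loader form a gripping intermediate that lasts through cold salt washes on closed DNA, just as the ATP-loaded product does. Anyone claiming completed loading would have to show survival for 60 minutes at 32°C in high salt, with an ATP reaction alongside.

He, however, is asking only whether protein surrounds the DNA. Both the intermediate and the loaded complex do so, and his conclusion holds regardless of which protein surfaces form the enclosure. Retention of a circle, together with loss of the same DNA once it has free ends, is the appropriate evidence. Adding the warm hour would merely remove an enclosing complex that he wants to detect.

He should use equal DNA inputs, wash both forms identically and compare each with its nucleotide-free control. Go ahead with the cold washes, and report circle-specific retention as DNA enclosure.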